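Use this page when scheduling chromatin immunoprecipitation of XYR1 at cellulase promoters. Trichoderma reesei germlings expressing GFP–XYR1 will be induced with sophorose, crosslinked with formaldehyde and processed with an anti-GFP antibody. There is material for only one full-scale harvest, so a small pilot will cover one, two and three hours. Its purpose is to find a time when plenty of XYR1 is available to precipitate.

Most people would pick the time with the brightest nuclei. Nuclei reportedly glow intensely even as full-length GFP–XYR1 declines in non-denaturing extracts from hour one to hour three and GFP-sized fragments increase. The antibody binds detached GFP too, but that will not recover XYR1's target DNA.

1. Image each pilot culture and harvest an uncrosslinked portion at the same moment, so that the measurements describe the same cells.
2. Divide the portion between immediate TCA lysis and ordinary extraction. Without the TCA sample, damage during preparation could pass for loss of XYR1 and send you to the wrong time.
3. Blot equal protein amounts together with anti-GFP, alongside untagged, stable-fusion and GFP-only controls. Resolve the fusion from 27 kDa GFP so that you can assess it separately.
4. If TCA samples are mostly intact throughout, let nuclear brightness guide the harvest, and revise any extraction that produces fragments.
5. If they are heavily fragmented, their full-length band is your measure of whole-cell supply. Schedule the large harvest for the time when that band is strongest.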